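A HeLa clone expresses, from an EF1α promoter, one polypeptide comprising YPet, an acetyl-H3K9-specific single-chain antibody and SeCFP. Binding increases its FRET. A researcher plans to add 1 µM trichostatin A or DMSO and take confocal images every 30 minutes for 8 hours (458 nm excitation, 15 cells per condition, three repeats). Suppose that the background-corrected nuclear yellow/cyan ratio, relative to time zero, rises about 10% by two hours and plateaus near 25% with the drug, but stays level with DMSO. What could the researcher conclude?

My first question is whether the ratio could rise without more acetylation. Trichostatin A alters transcription, so the amount of probe could change, and binding to chromatin may also draw probe into the nucleus. But both fluorophores sit on one polypeptide, so a change in abundance scales both channels together and largely cancels after background correction. Different maturation rates could briefly unbalance them, but that would require a large burst of new protein relative to the existing pool. In a stable EF1α clone, that is unlikely within two hours, when the ratio is already up 10%. Extra probe would, if anything, lower the fraction bound.

What about more histone H3? It is abundant, long-lived and made mainly alongside DNA replication. It would have to increase substantially within hours, and trichostatin A tends to slow the cell cycle. By contrast, blocking deacetylases can raise acetylation severalfold over this period, so that is much the stronger explanation.

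I also wonder about the optics, because yellow fluorescent proteins are sensitive to pH and bleaching. The level DMSO trace argues against drift from 17 rounds of imaging. A drug-specific pH shift would need to be substantial and sustained to give 25%, and I see no reason to expect that from 1 µM trichostatin A. A non-binding probe mutant could confirm this, but the reading does not hinge on it.

I would conclude that the probe reports a trichostatin A-induced rise in nuclear H3K9 acetylation in living HeLa cells, evident by two hours and levelling off within eight. The 25% is the change in emission ratio, and it does not translate directly into a percentage increase in acetylation. Likewise, the plateau could reflect either a new acetylation steady state or the top of the probe's range, which an H3K9ac immunoblot time course would distinguish.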